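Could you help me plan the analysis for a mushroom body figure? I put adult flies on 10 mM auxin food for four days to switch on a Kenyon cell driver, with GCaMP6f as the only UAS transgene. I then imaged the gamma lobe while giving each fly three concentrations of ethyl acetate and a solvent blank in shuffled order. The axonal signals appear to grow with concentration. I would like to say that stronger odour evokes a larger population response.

A rushed analysis would count every presentation as an independent sample and overstate your certainty. Use the fly as the unit.

The lobe signal itself is suitable. It can mislead after days of expressing a channel such as NaChBac, when axonal calcium may look normal despite very little firing. That calls for spike counts during current injection, or failing that, somatic imaging. Your auxin treatment induces only the indicator, so there is no added conductance for the cells to compensate for.

Correct for motion, outline the gamma lobe once per fly and subtract background. Divide the fluorescence change on each trial by its pre-odour baseline, then average over the same odour window throughout. Pool repeats within each fly and subtract that fly's solvent response.

Next, fit response against log concentration for each animal and report the mean slope with a confidence interval, showing the individual curves. If the slope is reliably positive, you can state that stronger odour evokes a larger population calcium response.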